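What does a yield of zero prove? Immature Arabidopsis embryos placed on an auxin synthesis inhibitor straight after dissection may form no new embryos, apparently showing an absolute need for the hormone. Yet that treatment can simply kill them, for reasons unknown. Whenever exposure outruns tolerance, the consequences of injury can be recorded as a specific biological finding.

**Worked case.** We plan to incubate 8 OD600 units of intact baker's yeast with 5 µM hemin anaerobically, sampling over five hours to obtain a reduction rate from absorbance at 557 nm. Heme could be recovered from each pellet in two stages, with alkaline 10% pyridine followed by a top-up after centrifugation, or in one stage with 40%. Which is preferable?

Again, a chemical applied for one purpose may overwhelm the living material. Pyridine stands where the inhibitor stood, and the false finding is extra reduction. At 40%, the ferrous signal from Candida albicans keeps growing, probably because lysing cells release reductants, so the activity of baker's yeast could be overstated too.

The embryos are helped by a day's delay before treatment. The yeast instead need a weaker reagent, and signals are fairly stable at 10–20%, even in NaOH. Use two stages. Suspend the pellet in 600 µL of 10% pyridine in 0.2 M NaOH for 1–2 minutes and spin immediately. Bring 500 µL of the cell-free liquid to 20% with 125 µL PBS and 375 µL of alkaline 40% pyridine.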